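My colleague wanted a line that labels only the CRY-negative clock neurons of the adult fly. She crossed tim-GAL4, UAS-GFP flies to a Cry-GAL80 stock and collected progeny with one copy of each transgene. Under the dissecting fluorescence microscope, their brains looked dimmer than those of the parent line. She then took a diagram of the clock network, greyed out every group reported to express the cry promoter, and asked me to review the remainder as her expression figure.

The figure is a prediction, and it may grey out too much. Dimmer brains suggest some repression but do not show where. GAL80 must bind GAL4 to inhibit it, so the brightest cells can stay on even when they contain CRY. A promoter can also be active enough to label a cell through GAL4 amplification while making too little GAL80 there.

I suggested redrawing the prediction from CRY protein, with loss in moderately driven CRY-positive cells, retention in CRY-negative cells, and a question mark over strongly driven ones. The PDF-positive small ventrolateral neurons deserve a close look. They escape one Cry-GAL80 copy when the driver is DvPdf-GAL4, although that does not settle their fate with tim-GAL4.

She should then take confocal stacks of these progeny and siblings without GAL80 at identical settings, identify cells by PDF, PER or CRY staining, and score both somata and projections. If CRY-positive cells remain green, she can try two GAL80 copies or an additional cell-specific GAL80, then reimage. The figure should show the observed pattern.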